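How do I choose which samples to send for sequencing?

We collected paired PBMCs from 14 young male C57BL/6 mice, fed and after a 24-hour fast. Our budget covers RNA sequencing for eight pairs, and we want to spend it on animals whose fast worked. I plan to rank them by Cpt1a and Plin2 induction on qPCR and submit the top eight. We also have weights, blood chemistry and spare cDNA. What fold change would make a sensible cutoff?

Best answer: In mouse PBMCs, a 24-hour fast lowers Plin2 and produces no clear rise in Cpt1a or Slc25a20, although these PPARα targets go up in fasting people. Your ranking could therefore select on noise and discard good responders.

Qualify the cohort through the SREBP-1 pathway, which is repressed as insulin drops.

1. Run Srebf1, Insig1 and Scd1 on the spare cDNA.
2. Subtract the mean reference Ct from each target Ct to get ΔCt. Take fasted minus fed ΔCt as ΔΔCt, and look for 2^(−ΔΔCt) below one across the group for each gene.
3. Check your records for reduced glucose and insulin, β-hydroxybutyrate around 1 mM and weight loss of roughly 13%.

If both checks pass, draw eight pairs at random from those with good RNA. Avoid ranking by the size of the decrease, since mice that start with low expression tend to fall less.

This pattern has limited support and not every lab finds it, so confirm it in your own cDNA before committing the sequencing budget.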